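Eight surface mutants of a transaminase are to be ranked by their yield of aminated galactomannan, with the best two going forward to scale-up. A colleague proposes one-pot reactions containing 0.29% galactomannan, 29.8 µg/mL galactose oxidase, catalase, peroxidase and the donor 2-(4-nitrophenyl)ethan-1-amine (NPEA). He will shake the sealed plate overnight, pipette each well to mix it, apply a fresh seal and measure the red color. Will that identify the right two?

Mixing and reading treats the color as a dissolved dye, but NPEA gives a precipitate, and the opaque suspension is said to give only semi-quantitative readings. Shaking upside down collects it on the seal as a transparent layer. This gives a working calibration, although it has not been shown to outperform upright incubation.

The larger concern here is that collection is incomplete when galactomannan gels during oxidation and amination, which could distort the ranking. I would revise the plan as follows.

1. Reduce the oxidase to about 6 µg/mL, and reduce catalase and peroxidase fivefold too. For one transaminase at least, this removes roughly three quarters of the color left in the liquid while sacrificing less than a tenth of the product signal. Going lower costs more product.
2. In a clear 96-well plate, prepare 200 µL reactions containing those enzymes, the galactomannan, 0.15 mg/mL mutant, 10 mM NPEA and 20 µM pyridoxal phosphate in 50 mM HEPES, pH 7.5.
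3. Add transaminase-free blanks and 0.1–1.0 mM pyruvate standards, reacted to completion over 24 h.
4. Apply clear adhesive film (Bio-Rad MSB-1001) and shake film side down at 37 °C and 600 rpm.
5. Read upright at 440 nm, averaging nine positions per well, and invert again between readings. Never resuspend and reseal, since the film holds the signal.
6. Convert blank-corrected readings with the roughly linear standard curve, staying inside its range.
7. Check these mutants on a duplicate plate. At the endpoint, peel and rinse its film, then read film and liquid separately against blanks. If samples leave much more of their color in the liquid than standards do, calibrate in the galactomannan matrix.

Low polysaccharide yields may not be measured accurately this way. He should shortlist mutants from the film readings and commit two to scale-up once direct product analysis confirms their yields.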